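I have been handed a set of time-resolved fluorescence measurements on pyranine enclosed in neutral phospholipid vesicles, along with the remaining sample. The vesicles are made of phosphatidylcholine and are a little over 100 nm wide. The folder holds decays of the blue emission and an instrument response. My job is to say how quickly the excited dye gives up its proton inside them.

A wide lumen and a hydrophilic dye tempt me to assume the bulk 9 ns⁻¹, but I should expect about half that, probably through membrane interaction. I'll fit the early decay with the instrument response, floating the rate from 5 ns⁻¹. External dye hides the slowdown, so I need freshly gel-filtered vesicles. Since the evidence is thin, I'll also run free dye and unfiltered vesicles at matched buffer and pH, expecting both to be faster. Slower transfer won't mean I'm watching surface protons, which would take a lipid-tethered probe.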